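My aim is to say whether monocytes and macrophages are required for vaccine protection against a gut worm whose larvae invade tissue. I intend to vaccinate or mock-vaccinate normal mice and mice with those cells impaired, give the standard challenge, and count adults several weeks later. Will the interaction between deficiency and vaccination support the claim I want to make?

Each late count comes from a mouse that has lived through larval invasion, so my interaction exists only if all four groups get that far. They don't always. After 200 H. polygyrus larvae, C57BL/6 CCR2 knockouts given just adjuvant are lost with intestinal bleeding at days 7–9. Those immunised with the worm's secretions in alum survive and clear luminal worms. With clodronate, even vaccinated mice can die.

I need to check my own combination. I'll challenge a few deficient mice from both treatments beside co-housed normal littermates, adding uninfected depleted animals if I use a drug. They'll be followed for a fortnight with humane endpoints, especially over days 6–10.

If all stay well, I'll keep the design and keep watching. If only mock-vaccinated deficient mice fail, I'll compare the vaccinated groups, verify infection in normal controls, examine the gut wall, and limit my claim to whether clearance persists. If vaccinated mice fail too, I'll try earlier sampling for establishment or pilot fewer larvae throughout. I'll choose the main comparison after the pilot and publish survival alongside burdens.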